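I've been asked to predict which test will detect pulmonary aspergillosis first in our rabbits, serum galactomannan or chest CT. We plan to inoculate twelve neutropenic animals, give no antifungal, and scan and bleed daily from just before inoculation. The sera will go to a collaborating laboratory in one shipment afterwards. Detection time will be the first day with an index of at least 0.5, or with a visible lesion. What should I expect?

This is a race to cross a threshold, and we won't know until it's over whether everyone started behind the line. Any subject already above a threshold gives an apparently instant detection that says nothing about the event being detected.

Rabbits can be persistently galactomannan-positive without infection, some with indices above 3. The reason isn't known, and I can't say whether our colony has any. If it does, they'll score as detected at the first bleed, and serum will seem to gain on CT for a false reason. The pre-inoculation tubes would eventually expose them, but by then I'd have spent the animals and all their scans, with no onset time to recover. Subtracting background wouldn't dependably reveal a rise, either.

So I expect an interpretable crossing only in rabbits that start low, and I can't name the winner beforehand. I'll arrange two earlier shipments. The first goes during acclimatisation, so that we can check 0.5 against uninfected animals, rebleed positives and replace any that stay positive. Its failure rate will tell me how many reserves we need. The second is drawn within a day before inoculation, and no rabbit is inoculated until its result is back. The daily sera can then travel together at the end.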